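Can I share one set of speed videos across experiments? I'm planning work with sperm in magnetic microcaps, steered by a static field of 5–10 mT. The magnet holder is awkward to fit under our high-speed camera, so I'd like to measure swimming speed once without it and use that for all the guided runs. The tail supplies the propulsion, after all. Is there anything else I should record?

Record them with the holder and magnet fitted. For bull sperm in 20 µm caps, in watery medium near a permanent magnet, that field increases path speed by a factor of about 1.6. Your shortcut would come out around 40% below the guided value. The tail beats at no measurably different rate, but each stroke takes the cell farther. My own hunch is that the field damps the head's side-to-side turning and thereby changes the stroke's shape.

If space is tight, it helps that 5 mT delivers most of the increase, so the magnet can sit farther back than it would for 10 mT.

I wouldn't assume an identical boost with your animals, caps or fluid. Keep about ten individuals in view while you go from no field to working field and back. Measure speed along each track as well as straight-line progress. For a similar system, 1.6 times field-free path speed is a reasonable interim guess, which you should discard if they don't accelerate. Then schedule your guided runs from their progress toward the target with the magnet in place.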